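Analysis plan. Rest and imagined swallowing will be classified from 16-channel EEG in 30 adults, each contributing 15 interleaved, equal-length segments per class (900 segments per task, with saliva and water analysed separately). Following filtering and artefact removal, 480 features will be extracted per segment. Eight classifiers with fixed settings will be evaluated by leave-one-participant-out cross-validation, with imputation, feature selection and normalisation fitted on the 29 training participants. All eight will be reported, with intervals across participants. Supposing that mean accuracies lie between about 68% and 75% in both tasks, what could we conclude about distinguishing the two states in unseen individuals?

Let's follow a segment from the scalp to the score. It starts as brain activity mixed with eye and muscle signals. Cleaning removes much of that contamination, but small tongue or throat movements during imagery could survive and help the classifier. That limits claims about cortical origin, although the two conditions would still be distinguishable. Interleaving and equal lengths make slow drift and duration poor explanations.

Our segment then becomes 480 features. Could we find a lucky pattern among so many? In training we certainly could, but the held-out person contributes nothing to imputation, selection, scaling or fitting, so that luck will not carry over. Meaningless labels would give about 50%, with a standard error of roughly 1.7 points for 900 independent segments. Even if dependence doubled that, 68% would be over five standard errors above chance. Reporting all eight fixed classifiers also prevents us from presenting only a lucky winner.

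We can conclude that these recordings distinguish rest from imagined swallowing in unseen, similar adults at about 70% average accuracy, for both saliva and water under this protocol. That is real but moderate discrimination. Some individuals may be near chance, and the range alone does not establish a best classifier.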